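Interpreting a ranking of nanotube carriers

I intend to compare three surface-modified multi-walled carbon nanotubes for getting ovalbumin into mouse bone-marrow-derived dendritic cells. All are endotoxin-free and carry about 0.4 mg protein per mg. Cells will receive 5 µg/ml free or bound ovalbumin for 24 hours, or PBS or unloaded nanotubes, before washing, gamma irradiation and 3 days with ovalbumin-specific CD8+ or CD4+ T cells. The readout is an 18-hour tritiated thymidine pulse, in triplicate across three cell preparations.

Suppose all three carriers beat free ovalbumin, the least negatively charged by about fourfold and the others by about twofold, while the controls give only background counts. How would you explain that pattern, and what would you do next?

I start with the amounts. Ovalbumin at 5 µg/ml is about 110 nM, and at 0.4 mg per mg it comes with roughly 12.5 µg/ml of nanotubes, similar for all three carriers. If a million cells each drink very roughly a picolitre an hour, they sample only a few percent of a millilitre in a day, although receptor uptake adds to that. Nanotubes that settle and stick to cells could easily deliver several times more. A less negative surface should also meet less repulsion at the membrane, though serum coating and aggregation will contribute.

Could the nanotubes be activating the dendritic cells instead? The unloaded controls cannot exclude that, because even activated cells need antigen to drive these T cells. However, activation would have to add a twofold to fourfold response and follow the same ranking. With endotoxin absent, a modest dose of functionalised material and ample room for improved uptake, I think it is the less likely driver.

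I also wonder about saturation. After three days, rapidly dividing T cells can exhaust their medium or pass their peak during an 18-hour pulse. Clear separation between the groups argues against a shared ceiling, and mild saturation would compress the differences. Still, I would not equate fourfold counts with fourfold antigen.

My reading is that the carriers improve antigen delivery and hence presentation, with the least negative one probably taken up best. Next I would measure internalised fluorescent ovalbumin, checking for nanotube quenching and excluding surface-bound signal, and stain for SIINFEKL–H-2Kb if the CD8+ cells are OT-I. An antigen titration would give relative potency. Alongside, I would measure viability, CD86 and MHC II, and test whether unloaded nanotubes improve responses to a limiting peptide pulse. If uptake follows the ranking without added activation, I would take the best carrier into mice.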